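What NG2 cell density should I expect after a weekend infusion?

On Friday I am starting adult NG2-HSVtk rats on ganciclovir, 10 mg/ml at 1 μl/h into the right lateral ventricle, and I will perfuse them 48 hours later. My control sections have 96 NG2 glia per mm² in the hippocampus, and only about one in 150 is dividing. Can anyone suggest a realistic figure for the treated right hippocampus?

The natural first move is to scale the kill to that tiny dividing fraction, perhaps adding something for regrowth. Instead, predict almost complete ablation. Neighbors of dying NG2 glia start dividing, apparently quickly enough for continuous drug to catch virtually all of them. Expect roughly 85% gone by Saturday and over 99% by Sunday, leaving less than 96 × 0.01, or about one cell per mm². Other groups have had mixed results, so verify yours by counting cells with both NG2 and Olig2 against vehicle controls.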